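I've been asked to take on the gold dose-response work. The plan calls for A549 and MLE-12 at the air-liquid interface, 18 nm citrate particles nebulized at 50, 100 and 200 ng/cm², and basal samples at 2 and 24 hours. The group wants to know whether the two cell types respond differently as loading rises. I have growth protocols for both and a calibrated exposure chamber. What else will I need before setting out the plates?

I need spare inserts, because the chamber only controls mass per area. Concentration depends on the liquid already there, and I should expect about 70 µm on MLE-12 against under 10 µm on A549. The mist narrows that only to about fourfold.

This could affect both readouts. At 100 ng/cm², MLE-12 lags early and draws level by 24 hours. At 200, the fraction crossing A549 declines while MLE-12's holds. I suspect depth in both cases, with crowded particles clumping in the thin layer, but I can't exclude slower uptake as the reason for the lag.

Growth conditions may affect depth, so I'll measure ours right before dosing. I'll pipette about ten spares per line and calculate micrometres as 10 × µL/cm², writing "at most 10" for smaller readings.

If the depths agree, I'll look elsewhere. Otherwise, I'll run A549 with and without a matching top-up. Unchanged two-hour transport sends me to the cells, secretions or coating. A delay means trying equal depths, without taking for granted that the gap will close. I'm adding the spares and the extra arm to the order.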